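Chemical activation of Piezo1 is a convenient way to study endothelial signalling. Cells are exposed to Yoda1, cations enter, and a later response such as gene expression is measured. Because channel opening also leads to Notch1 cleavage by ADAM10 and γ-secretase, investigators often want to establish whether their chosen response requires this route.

The customary test assigns whatever DAPT removes to Notch, overlooking that 10 µM DAPT can also lessen calcium entry by almost a third. Modest inhibition therefore implicates neither Notch nor γ-secretase by itself. How widely this applies is uncertain, so always compare integrated Yoda1-evoked calcium signals with and without inhibitor, matching the main experiment's doses and timing. Seek corroboration with 5 µM GI254023X, which inhibits ADAM10 and can prevent Notch1 cleavage with no detectable change in entry. Infer pathway dependence when a treatment that preserves calcium also reduces the response.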